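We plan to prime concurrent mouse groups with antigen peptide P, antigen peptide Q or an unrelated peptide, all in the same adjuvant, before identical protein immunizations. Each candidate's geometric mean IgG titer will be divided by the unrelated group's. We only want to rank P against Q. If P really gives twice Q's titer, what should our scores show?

Best answer: You are scaling to a reference that gets its own treatment, and if that treatment lowers the reference, every score swells. Unrelated peptides can reduce later antibody titers about threefold, so a claim that priming helps needs an adjuvant-only comparison.

For that to mislead you, the reference must remain in the quantity you care about. Yours cancels, because both candidates share the denominator. Scores of 2 and 1 would become 6 and 3 under threefold suppression, with order and ratio intact.

Expect P to score about twice as high as Q, within sampling error. Keep your design, and report the P versus Q contrast on log10 titers with its confidence interval.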